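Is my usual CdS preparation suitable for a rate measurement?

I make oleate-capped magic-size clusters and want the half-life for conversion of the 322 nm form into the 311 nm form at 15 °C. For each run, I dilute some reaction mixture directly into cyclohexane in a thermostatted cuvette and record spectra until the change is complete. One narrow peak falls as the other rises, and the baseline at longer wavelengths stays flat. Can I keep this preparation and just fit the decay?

Yes, keep it and fit the decay. Oleate becomes a concern when clusters are precipitated, washed and dried, typically to make powder for structural work. That treatment can turn some into ordinary quantum dots, which is why phenylacetate is suggested for such samples. Results vary among labs, so anyone making powder should compare spectra before and after workup.

Your clusters go directly from the reaction mixture into the cuvette. There is no purification step to generate dots, and your flat baseline is consistent with their absence. Oleate is well suited to solution kinetics, and changing the ligand could change the rate you are after.

Plot the absorbance at 322 nm against time and try A(t) = A∞ + (A₀ − A∞)exp(−kt), where A₀ and A∞ are the initial and final absorbances. If the residuals show no trend, the half-life is ln(2)/k. Let the solvent reach 15 °C before adding the sample, cap the cuvette and use the same dilution each time. Half-lives at that temperature can be anywhere from under an hour to a couple of days, so repeat with independent batches and report the solvent and concentration with your value.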